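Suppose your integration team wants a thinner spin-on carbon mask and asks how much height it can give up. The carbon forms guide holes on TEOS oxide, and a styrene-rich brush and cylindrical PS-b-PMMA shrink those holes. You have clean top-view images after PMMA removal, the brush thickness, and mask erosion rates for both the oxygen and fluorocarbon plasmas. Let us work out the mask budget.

The tempting calculation charges the mask for removing a few nanometers of brush and then the oxide. That can underestimate the polymer to be cleared roughly tenfold.

Think about the two surfaces. The same brush can render carbon PS-wetting and leave TEOS PMMA-wetting. Does the PMMA cylinder therefore reach down to the oxide? With these walls, the floor instead recruits its own PMMA blocks. Each brings a PS block along, and together they build a plug tens of nanometers deep under an apparently open hole.

So obtain the residue thickness from a TEM cross-section before calculating anything. Your directional oxygen time is that thickness divided by the in-hole etch rate, plus overetch. Multiply this time by the mask erosion rate in oxygen. Add the loss during the oxide etch and the height you need remaining. Check the PS surrounding the hole as well, since it defines the diameter.

Could you eliminate the plug by making the floor neutral or PS-wetting? That remedy rests only on simulation, so confirm it by sectioning. Also remeasure after thinning the carbon, because you will have changed the geometry and fill.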